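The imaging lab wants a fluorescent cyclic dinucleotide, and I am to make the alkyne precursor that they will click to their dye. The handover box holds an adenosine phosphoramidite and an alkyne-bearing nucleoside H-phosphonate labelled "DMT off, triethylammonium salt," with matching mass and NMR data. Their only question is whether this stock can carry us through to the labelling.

That depends on the first coupling, where this salt may stay undissolved whichever activator I choose. I will keep the acid treatment despite the missing DMT, if the protecting groups allow it. Per mmol, that means 12 mL of dichloromethane, 10 mmol of water and 12 mL of 6% dichloroacetic acid in dichloromethane for 10 minutes, then 18 mmol of pyridine. I will evaporate and co-evaporate three times with dry acetonitrile, without washing. Success is not assured, so I must see the residue dissolve in acetonitrile before adding 1.3 equivalents of amidite, with no activator.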